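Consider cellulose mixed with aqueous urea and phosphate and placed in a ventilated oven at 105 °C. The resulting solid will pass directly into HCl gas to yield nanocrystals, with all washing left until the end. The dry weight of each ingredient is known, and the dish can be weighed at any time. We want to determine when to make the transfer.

Let S be initial dry solids and U be urea mass. Evaporation brings the mass to roughly S. Urea then decomposes slowly, followed by its labile products, removing approximately U. Thus mass/S approaches 1 − U/S, plus a little retained ammonia.

Dryness therefore precedes completion, and in between, even white material blackens immediately and irreversibly in room-temperature HCl, apparently through those residues. Transfer only when the plotted ratio nearly flattens around that limit, after roughly two to three days. Because the tolerable residue is unknown, confirm by exposing a small sample.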